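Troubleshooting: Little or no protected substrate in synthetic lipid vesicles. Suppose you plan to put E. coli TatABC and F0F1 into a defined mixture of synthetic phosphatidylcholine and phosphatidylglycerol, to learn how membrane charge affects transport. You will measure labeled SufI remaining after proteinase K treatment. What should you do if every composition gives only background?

Most people would purify fresh Tat subunits. That can waste a preparation, because sound protein looks dead in an unsuitable membrane. With E. coli phospholipids and octyl glucoside, reconstituted TatABC is essentially inactive unless the glycolipid MPIase is supplied. The requirement has not been established for your synthetic mixture, so work in this order.

1. Quantify the precursor band as well as the mature one. SufI can enter a vesicle and keep its signal peptide.
2. Energize with ATP, and follow the pH gradient with ACMA and the voltage with oxonol. If the response is poor, correct ATPase incorporation or leakage, then repeat the transport assay.
3. If energized vesicles still fail, try purified MPIase. Mix proteoliposomes 4:1 with liposomes providing MPIase and diacylglycerol at 5% each of final phospholipid. Freeze, thaw and sonicate three times, and extrude through 0.4 µm pores. Prepare a diacylglycerol-only fusion alongside.

If MPIase produces protection that depends on TatABC and disappears with protonophore, include it throughout the lipid series. If it does not, test the same protein in E. coli phospholipids, using octyl glucoside and MPIase, before repurifying.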